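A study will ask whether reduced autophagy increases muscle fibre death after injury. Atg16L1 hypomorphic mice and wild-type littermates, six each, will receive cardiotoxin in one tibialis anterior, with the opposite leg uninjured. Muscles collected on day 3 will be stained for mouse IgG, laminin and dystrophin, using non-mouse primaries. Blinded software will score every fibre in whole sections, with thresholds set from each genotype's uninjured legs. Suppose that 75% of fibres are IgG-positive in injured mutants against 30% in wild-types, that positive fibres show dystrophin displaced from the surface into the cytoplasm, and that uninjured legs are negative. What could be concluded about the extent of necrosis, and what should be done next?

IgG inside a fibre shows that its membrane admitted a large serum protein and that the fibre was still there at collection. Treating that as a count of deaths works when leakage is mostly irreversible and dead fibres are removed at similar rates in both groups. Reduced Atg16L1 could disturb both conditions. The protein contributes to plasma membrane repair, so mutant fibres might stay leaky longer and take up IgG yet survive. The hypomorphism also affects macrophages, which use this machinery to process engulfed debris. By day 3, clearance is well under way, so equal initial killing could leave more positive fibres in mutants.

The negative uninjured legs argue against baseline leakiness, but cannot reveal a defect that appears only after wounding. Non-mouse primaries avoid confusion with endogenous IgG, and blinded scoring of whole sections removes field selection bias. A difference of 75% against 30%, if consistent across mice, would therefore be credible as a staining result. Displaced dystrophin does not establish its cause, because membrane damage and calcium-dependent proteolysis can disturb dystrophin in both injured and dying fibres.

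You could conclude that mutants have a larger proportion of fibres showing membrane damage on day 3. Increased necrosis is plausible, but those percentages would not measure its extent.

I would next test fibre death by morphology, staining adjacent sections with haematoxylin and eosin and blindly scoring the same fibres for fragmented cytoplasm, lost myonuclei and phagocyte invasion. If the extra positive fibres are structurally preserved, report increased permeability and leave death unproven. If they are necrotic, add a day 1 cohort scored in the same way, before much clearance has occurred. An excess of necrotic fibres already present then would support greater killing, while similar early damage would point towards delayed removal or later death. Until that is resolved, describe the fibres as IgG-positive and withhold the claim that reduced autophagy increases necrosis.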